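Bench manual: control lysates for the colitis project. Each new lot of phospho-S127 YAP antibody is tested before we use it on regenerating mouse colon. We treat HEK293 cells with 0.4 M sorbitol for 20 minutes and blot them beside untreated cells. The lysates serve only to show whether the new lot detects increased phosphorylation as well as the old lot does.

A hasty reading would take these lysates as a picture of the healing colon. After dextran sulfate sodium, the luminal rise equals only about 0.1 M sorbitol. Twenty minutes at that dose lowers YAP phosphorylation through OXSR1, apparently independently of NLK, and induces target genes, whereas 0.2 M or more raises phosphorylation. That matters when the dose represents a tissue. Here it only supplies a positive control, so keep 0.4 M.

1. Add 1 mL of 1 M sorbitol in medium to 1.5 mL of culture, because strong stress activates LATS.
2. Give an equally dense well 1 mL of plain medium, to control for handling.
3. Lyse both at 20 minutes with phosphatase inhibitors, to preserve the difference.
4. Probe with both lots and normalize to total YAP, so that loading cannot mimic an increase. Accept a lot that shows a comparable rise.

Osmotic responses are not consistent across labs, so first verify with the old lot that your cells show the increase.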